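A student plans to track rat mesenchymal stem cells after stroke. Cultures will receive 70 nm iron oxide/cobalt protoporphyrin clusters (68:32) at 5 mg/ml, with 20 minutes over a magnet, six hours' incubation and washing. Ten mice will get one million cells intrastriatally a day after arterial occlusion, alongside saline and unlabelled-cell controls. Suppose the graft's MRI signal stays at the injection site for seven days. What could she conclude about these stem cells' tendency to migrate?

Iron oxide darkens an MR image by disturbing the local magnetic field. It does so whether it lies in a living stem cell, in debris or in a macrophage, so the signal can report migration only if the labelled cells are healthy.

That is doubtful at this dose. At 5 mg/ml, the medium contains about 3.4 mg/ml of iron oxide and 1.6 mg/ml of cobalt protoporphyrin. Iron labelling normally uses tens of micrograms per millilitre, and the porphyrin works out at roughly 2.5 mM, when cells are usually treated with micromolar amounts. Even if only part is released, the exposure is enormous, and the magnet pulls the particles directly onto the cells. Many cells would probably die or be too overloaded to move normally. Washing would not remove internalised material and would probably leave adherent aggregates too.

She could therefore conclude only that most of the iron stayed where it was injected. A dead or damaged graft would give that picture, so it says little about the cells' natural tendency to migrate. The controls cannot resolve this by MRI, because unlabelled cells are essentially invisible.

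She should check whether 5 µg/ml was intended, then titrate the label, comparing viability and transwell migration with unlabelled cells before using any mice. At the endpoint, a rat-specific stain in both cell groups, alongside iron and macrophage stains, would show where surviving cells really went.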